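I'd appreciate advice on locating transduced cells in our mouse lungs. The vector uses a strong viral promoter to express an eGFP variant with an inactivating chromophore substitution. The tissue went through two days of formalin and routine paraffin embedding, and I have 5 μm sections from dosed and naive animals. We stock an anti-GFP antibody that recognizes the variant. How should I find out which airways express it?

Most people would reach for anti-GFP staining, and here you should too. With abundant TagGFP2 or mScarlet, I would first dewax, rehydrate, mount with DAPI and look, since their fluorescence can outlast embedding. That varies between labs and needs verifying on an immunostained adjacent section. Your variant has a disabled chromophore, however, so it had no fluorescence to retain.

Go ahead with dewaxing, rehydration, the antibody's recommended retrieval, blocking, and primary and secondary incubations. Counterstain the nuclei, then map positive airways against naive lung stained and photographed the same way.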